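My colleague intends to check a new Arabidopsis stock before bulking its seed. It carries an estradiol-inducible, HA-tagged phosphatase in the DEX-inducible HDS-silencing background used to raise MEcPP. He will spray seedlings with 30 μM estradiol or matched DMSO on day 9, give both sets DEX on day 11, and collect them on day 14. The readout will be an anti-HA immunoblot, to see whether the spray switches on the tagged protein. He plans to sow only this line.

This plan is sound as written. The treatments resemble an experiment that would need more groups, because estradiol pretreatment by itself lowers the induction of BiP3 and spliced bZIP60 in seedlings accumulating MEcPP. Anyone asking what the phosphatase does to those markers has to run the stressed parent with and without estradiol and compare the two lines' responses.

His readout, however, is the tagged protein itself. He is asking whether it appears after the spray, and he will draw no conclusion about the stress response. Estradiol's dampening of the markers cannot create an HA-tagged protein of the predicted size, and tagged protein is still induced under this schedule. One line with and without estradiol therefore answers his question.

He should load equal amounts of total protein, run the two treatments on the same gel, and confirm even transfer with a total protein stain. If a band of the expected size is strong after estradiol and faint or absent after DMSO, he should record the line as inducible and bulk the seed.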